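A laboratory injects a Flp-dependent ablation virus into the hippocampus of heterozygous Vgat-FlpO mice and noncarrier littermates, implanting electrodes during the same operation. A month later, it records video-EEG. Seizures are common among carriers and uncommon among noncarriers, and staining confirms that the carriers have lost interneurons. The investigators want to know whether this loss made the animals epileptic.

A quick conclusion would credit ablation with seizures that the carriers might have had anyway, and could greatly overstate its effect.

**1. What can these recordings establish?**

They establish that operated, ablated carriers seize. However, half or more of Vgat-FlpO heterozygotes may seize after injection and implantation without ablation, at rates resembling those seen weeks after it. Noncarriers differ in both genotype and cell loss, and staining cannot separate the two. The investigators should report the seizures and state that ablation cannot be distinguished from the line's susceptibility. Evidence for that susceptibility is limited, and surgery or a colony mutation could contribute, so each colony needs checking.

**2. How should the experiment be repeated?**

Randomize carrier littermates to ablation or control treatment with identical surgery, and report noncarriers separately. Delay ablation by expressing the diphtheria toxin receptor virally and triggering it later. Include receptor-expressing carriers given saline and reporter-expressing carriers given toxin. A vector that kills upon expression allows no clean baseline here, making carriers given a control virus essential.

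After two weeks of recovery, record at least a week of continuous baseline video-EEG. Extend this if seizures are rare, since at r seizures daily the chance of seeing none in T days is exp(−rT), or higher with clustering. Continue through ablation and for at least four more weeks.

**3. How should the new data be analyzed?**

For each week, calculate the mean change from baseline seizure frequency in ablated carriers minus that in control carriers. Frequency matters because many mice may already seize, and weekly analysis matters because the clearest effect may come in the first week. Check that control rates stay stable and whether baseline frequency predicts the response. If mice seized at baseline, conclude at most that ablation worsened epilepsy. Early prolonged seizures may also contribute to later ones.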